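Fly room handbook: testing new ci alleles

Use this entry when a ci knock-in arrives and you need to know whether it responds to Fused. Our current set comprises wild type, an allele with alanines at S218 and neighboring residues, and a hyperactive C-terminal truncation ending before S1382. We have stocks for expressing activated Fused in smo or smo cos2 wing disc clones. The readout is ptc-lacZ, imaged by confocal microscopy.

1. List lost Fused sites, checking S218, S286/T294, S1230 and S1382, because retained sites alone mispredict the response.
2. Without Cos2, expect Fused to leave both mutants unchanged or inhibit them. Each lacks a cluster, and hyperactivity does not compensate.
3. Include dose-matched wild type, whose activity should roughly double without Cos2, showing that Fused works.
4. Subtract border-normalized activity without Fused from that with it. Test two-sided, since falls are common.
5. Repeat with Cos2 present, where the same mutant may respond strongly. This also checks the reversal, for which evidence is limited.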